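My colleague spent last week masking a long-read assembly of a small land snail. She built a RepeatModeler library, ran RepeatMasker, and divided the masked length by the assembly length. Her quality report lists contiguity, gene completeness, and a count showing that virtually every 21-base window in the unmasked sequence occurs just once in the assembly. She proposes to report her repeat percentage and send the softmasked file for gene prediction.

Stopping at RepeatModeler and RepeatMasker is usual, but it can undercount repeats when an assembly contains long satellite arrays that neither program catches. Those call for a separate Tandem Repeats Finder pass after hardmasking interspersed elements. However, missed arrays would fill the unmasked sequence with recurring 21-base words, and hers are virtually all unique. There is no substantial body of tandem sequence left to recover. Her calculation stands for this assembly, and she should report the percentage and send the softmasked file on as proposed.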